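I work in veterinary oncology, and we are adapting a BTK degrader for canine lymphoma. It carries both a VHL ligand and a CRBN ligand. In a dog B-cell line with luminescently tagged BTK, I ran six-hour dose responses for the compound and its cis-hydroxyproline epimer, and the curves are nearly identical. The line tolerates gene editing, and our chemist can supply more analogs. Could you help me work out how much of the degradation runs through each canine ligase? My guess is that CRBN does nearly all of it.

For now, record VHL's share as unresolved. Flipping that stereocenter disables VHL binding, but it can also raise the amount of compound inside the cell. Extra epimer working through CRBN could then match or beat the parent even if VHL normally does much of the work.

1. Make VHL and CRBN knockouts of your dog line, and test the unchanged parent in them alongside wild-type cells. This is the deciding experiment. Use several clones, since clonal differences can exaggerate shifts. If editing stalls, pretreat with 20 µM VH298 or pomalidomide, and verify each blockade in canine cells with a single-ligase degrader.

2. Run parent and epimer together in the VHL knockout. Both now depend on CRBN, so a fair pair will overlay. A more potent epimer has an advantage that also distorts your original comparison.

3. Measure CRBN tracer displacement by NanoBRET in live and lysed cells, and calculate R = IC50(live)/IC50(lysed) for each compound. Matching lysed values with a smaller epimer R suggest that more epimer is available inside. Read before and after six hours, because the gap can grow.

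4. Collect parent time courses in all three backgrounds. Fit the fraction of BTK remaining at each dose to F(t) = 1 − Dmax × (1 − exp(−λt)), where Dmax is the maximal fractional loss. Plot the rate λ against concentration to find its plateau, λmax, omitting high doses where degradation weakens. If the two knockout plateaus sum to the wild-type plateau, their proportions approximate the ligases' shares, with the VHL knockout reporting CRBN's share.

5. Confirm that BTK is spared by the epimer in CRBN knockouts, by the N-methyl glutarimide analog in VHL knockouts, and by the doubly disabled analog everywhere. Measure protein, since BTK inhibition alone can slow growth.

Evidence for the exposure effect is thin and indirect, so let step 3 establish its direction and size for your pair. If deleting VHL alters neither the parent's rate nor its potency, VHL adds no detectable benefit in this line.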